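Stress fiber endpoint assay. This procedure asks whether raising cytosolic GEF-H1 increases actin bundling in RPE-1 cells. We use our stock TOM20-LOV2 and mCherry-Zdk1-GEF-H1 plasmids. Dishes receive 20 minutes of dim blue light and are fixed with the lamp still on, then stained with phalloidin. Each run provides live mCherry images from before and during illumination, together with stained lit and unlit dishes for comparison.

A hasty verdict against the stock anchor would discard a valid assay. Plain TOM20-LOV2 tends to aggregate and can recapture cargo poorly, which matters when an experiment relies on darkness to lower the cytosolic concentration again. These cells are fixed while lit, so recapture plays no part. Use the stock plasmids.

1. Shield dishes from blue light beforehand, because stray light releases cargo and raises the baseline.
2. Choose the lowest power that gives full release, to limit photodamage.
3. Confirm the rise in the live images. Use the minimum epifluorescence intensity in a region away from the nucleus and dense mitochondria, so that bound cargo contributes little.
4. Illuminate cells carrying the anchor and mCherry-Zdk1 without GEF-H1, to reveal effects of the light itself.
5. Fix unlit dishes under red light, so that their cargo stays bound.
6. Stain and image all dishes identically, then compare stress fiber intensity across independent runs, because cells sharing a dish are not independent replicates.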